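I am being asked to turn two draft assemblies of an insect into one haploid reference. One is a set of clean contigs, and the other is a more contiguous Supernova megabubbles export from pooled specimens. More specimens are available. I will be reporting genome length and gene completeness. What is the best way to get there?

Ordinarily I'd scaffold the contigs with the longer assembly and trust their cleanliness, but that doesn't guarantee clean scaffolds. With SSPACE-LongRead in one weevil species, this kind of guide falsely duplicates most BUSCO genes. I won't assume my insect escapes.

I'll have one specimen sequenced and let a single pseudo-haplotype from pseudohap2 export be the reference. Since it may retain alleles, I'll examine BUSCO duplication, half-depth regions, and length against that specimen's k-mer size estimate. If extra alleles show, I'll run Purge Haplotigs. After purging or any scaffolding, I'll examine everything again.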